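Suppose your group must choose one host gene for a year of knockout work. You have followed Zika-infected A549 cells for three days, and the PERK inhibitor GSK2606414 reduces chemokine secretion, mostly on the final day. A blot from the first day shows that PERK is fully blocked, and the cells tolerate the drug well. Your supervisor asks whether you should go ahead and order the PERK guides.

That choice depends on what the drug was doing on the final day, and your blot describes the first. We tend to assume that blocking PERK leaves IRE1α alone or pushes it up. In these infected cells, however, expect IRE1α phosphorylation to hold at 24 hours and then fall partway at 48 and 72. Your chemokine could be following either sensor.

So run PERK, phospho-IRE1α and total IRE1α for each day, with and without drug. Look for loss of the slower PERK band. For IRE1α, divide phosphorylated signal by total, then compare the log ratios in a paired test across at least three independent experiments.

Could you just measure ATF4 and XBP1 splicing? No, because both fade while the sensors are still phosphorylated. You would be comparing two nearly empty lanes.

Could you use less drug? Try it, reading both sensors, but in this system the two effects tend to travel together. The evidence covers one cell line and one strain, so let your own blots decide. If both sensors fall, test the chemokine with a quick PERK knockdown before committing the year.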